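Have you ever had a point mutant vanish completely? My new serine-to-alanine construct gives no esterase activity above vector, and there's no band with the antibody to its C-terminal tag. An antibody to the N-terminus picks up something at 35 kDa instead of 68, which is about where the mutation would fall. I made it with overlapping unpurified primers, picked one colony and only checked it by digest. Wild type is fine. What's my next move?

Sequence the clone, because it almost certainly has a frameshift or stop codon at the mutagenesis site. Unpurified primers often carry single-base deletions, and this method can also insert tandem primer copies. A digest would miss either, and both could explain the 35 kDa fragment and missing tag.

Pick another four to six colonies and send them along with it, since a correct one is probably on the same plate. Get whole-plasmid sequencing on the one you keep, then check for the 68 kDa band before assaying.

If they're all wrong, reorder PAGE-purified primers or switch to a back-to-back design. Only if the original sequence is perfect would I suspect proteolysis, and then I'd lyse directly into hot SDS buffer to see whether it happens during extraction.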